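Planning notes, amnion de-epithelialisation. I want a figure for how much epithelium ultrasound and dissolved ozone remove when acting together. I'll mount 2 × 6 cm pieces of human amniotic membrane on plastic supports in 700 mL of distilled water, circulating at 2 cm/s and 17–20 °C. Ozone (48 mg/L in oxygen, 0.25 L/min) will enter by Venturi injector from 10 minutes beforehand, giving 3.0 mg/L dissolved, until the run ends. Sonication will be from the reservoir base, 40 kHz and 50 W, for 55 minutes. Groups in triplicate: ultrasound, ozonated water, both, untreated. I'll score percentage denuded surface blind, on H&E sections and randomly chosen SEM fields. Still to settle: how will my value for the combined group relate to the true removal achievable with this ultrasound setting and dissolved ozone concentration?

Suppose the combined treatment looks disappointing although every control behaves. The unseen step would be sound transmission, because only the combined group is sonicated while gas is being injected. The Venturi delivers 250 mL of gas per minute, mostly poorly soluble oxygen, into just 700 mL of water. Bubbles scatter and absorb 40 kHz sound strongly, even at gas fractions well below one percent. A few can seed cavitation, but this continuous supply is likely to shield the membrane substantially. The ultrasound-only group has no such cloud and cannot reveal the loss.

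Sonication also strips and decomposes ozone, potentially lowering it below 3.0 mg/L. Continuous feeding should make this the smaller error, and it acts in the same direction.

The combined value will therefore probably underestimate the achievable removal, and could even fall below ultrasound alone, although near-complete denudation would hide the shortfall. Ozone should be dissolved in a separate contactor, with bubbles vented before the water reaches the bath, and its concentration measured during sonication. Comparing foil erosion or hydrophone readings at the membrane position with gas on and off, or adding an ultrasound-plus-oxygen group, would show how large the shielding is.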